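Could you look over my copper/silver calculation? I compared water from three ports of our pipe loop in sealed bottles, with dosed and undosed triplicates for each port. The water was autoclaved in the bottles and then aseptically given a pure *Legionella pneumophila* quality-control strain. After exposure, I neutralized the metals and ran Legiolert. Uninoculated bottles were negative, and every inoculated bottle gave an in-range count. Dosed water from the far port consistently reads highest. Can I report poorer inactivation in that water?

You can use these counts as they stand. Persistently high readings from one port can mislead when the water contains other living bacteria that turn wells brown or turbid. Your water was autoclaved and received a single strain, so the loop's residents cannot be producing the signal. There is no need to add well-by-well identification.

1. Convert each tray's large and small positive counts to a most probable number with the manufacturer's table, and apply any dilution factor.
2. Take the base-ten logarithm of each bottle's concentration.
3. For each port, subtract the dosed mean from the undosed mean. This gives the log reduction due to dosing and allows for differences in survival without added metals.
4. Compare the reductions by testing the port-by-dose interaction in a two-way analysis of variance, with bottles as replicates, and give confidence intervals.

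If the far port's reduction is clearly smaller, report poorer inactivation in that water. State that it was autoclaved, since heating can change water chemistry.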